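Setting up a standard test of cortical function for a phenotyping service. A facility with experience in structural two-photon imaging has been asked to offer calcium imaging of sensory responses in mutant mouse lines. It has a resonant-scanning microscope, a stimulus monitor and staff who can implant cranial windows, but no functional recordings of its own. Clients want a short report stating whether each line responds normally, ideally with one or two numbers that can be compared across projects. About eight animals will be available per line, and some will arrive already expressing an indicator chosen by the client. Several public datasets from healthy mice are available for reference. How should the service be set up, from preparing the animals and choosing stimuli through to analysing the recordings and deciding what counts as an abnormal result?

Build the service around one fixed assay, drifting gratings in layer 2/3 of primary visual cortex, and compare every line with wild-type littermates imaged alongside it. Public datasets are useful for checking the analysis, but cannot define normal, because indicator, rig and processing can shift the numbers as much as a mutation. Ask clients for eight controls as well as eight mutants, matched for age, sex and indicator. Splitting eight animals between genotypes will reveal only gross defects.

Use one default indicator, such as AAV-delivered synapsin-driven jGCaMP8s, under a 3 to 4 mm window, and image after three to four weeks. Client-chosen indicators need controls expressing the same one by the same route. Even two fast indicators can differ widely: at 30 Hz, jGCaMP8f's brief signals give much smaller grating peaks than jGCaMP7f's, despite its larger single-spike response, so a borrowed norm can make healthy mice look impaired. First run about eight wild types twice each to establish repeatability.

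Record from habituated, awake mice at 920 nm and 30 Hz, 150 to 250 µm deep, in three fields per animal, tracking running and pupil size. On a gamma-corrected monitor, show eight directions at 0.04 cycles per degree and 2 Hz, with 2 seconds on, 4 seconds of grey, blank trials and 15 to 20 randomised repeats. Confirm timing with a photodiode and location with a retinotopic map.

Process blind to genotype in Suite2p with frozen settings. Report the fraction of cells responding above blank trials and their median orientation selectivity, choosing the preferred orientation and measuring selectivity on separate trials. Define responders statistically, such as by ANOVA at P < 0.01, since a fixed ΔF/F floor penalises low-amplitude indicators. Even then, jGCaMP8s and 8m reveal more responders than 8f or 7f. Express each score as a difference from matched controls with a 95% confidence interval, which is what can best be compared across projects. The mouse is the unit of analysis.

Eight per group reliably detects differences of about 1.5 standard deviations. Agree a meaningful margin beforehand, then report normal if the interval lies within it, abnormal if it lies wholly outside, and otherwise inconclusive. Check eyes and background strain before blaming cortex, since C3H and FVB mice commonly carry retinal degeneration.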